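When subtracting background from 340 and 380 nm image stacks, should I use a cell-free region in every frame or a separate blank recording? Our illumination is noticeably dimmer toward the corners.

Use both if you can: a blank recording captures the spatial pattern, and a cell-free region tracks drift. With dim corners, subtracting one region's value from the whole image will overcorrect some cells and undercorrect others, biasing their ratios.

Record a cell-free coverslip in the same buffer, with the same bath depth, focus, exposures and gain. Average 20 to 50 frames at each wavelength, and subtract each average from its matching stack. Then check a cell-free region in the corrected stacks. If it isn't near zero, subtract that residual frame by frame. Only then calculate 340/380, masking pixels with little 380 signal.

For existing data without a blank, use a cell-free patch beside each cell in every frame, avoiding thin processes. This also works well routinely for sparse cultures.

The dimming itself largely cancels in the ratio, provided both wavelengths have the same illumination profile. Check by imaging a thin, uniform layer of fura-2 free acid. If the background-subtracted ratio varies across the field, divide each channel by its own normalized dye image after subtraction. It's also worth checking lamp or light guide alignment, and leaving out corner cells whose 380 signal approaches background at the peak.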